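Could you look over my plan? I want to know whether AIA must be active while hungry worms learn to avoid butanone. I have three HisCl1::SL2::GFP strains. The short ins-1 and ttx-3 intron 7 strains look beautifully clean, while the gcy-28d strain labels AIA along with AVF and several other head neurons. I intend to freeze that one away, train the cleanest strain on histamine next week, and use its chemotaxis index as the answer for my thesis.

Make gcy-28d your lead strain. Acute silencing with a clean AIA driver can leave learning intact even though AIA contributes, probably because other neurons compensate. Get a defect first, then ask whether sparing AIA reverses it.

1. Score how often each neuron is labeled, and confirm reliable AIA expression.
2. Condition food-deprived worms for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine. Wash three times and assay without histamine.
3. Test the odor-by-histamine interaction by two-way ANOVA. Require normal learning without histamine and normal attraction after histamine alone.
4. If learning fails, inject that strain with equal concentrations of sense and antisense HisCl1 plasmids driven by the long ins-1 promoter. This is the decisive experiment, because learning that returns on histamine implicates AIA.
5. Target GFP the same way to check for spreading knockdown. Watch ASI, which is faint and may also be affected.

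Run your clean strains alongside. If they learn normally but the knockdown rescues, write that a circuit including AIA is needed. Weaker silencing in the clean strains remains an alternative to redundancy.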